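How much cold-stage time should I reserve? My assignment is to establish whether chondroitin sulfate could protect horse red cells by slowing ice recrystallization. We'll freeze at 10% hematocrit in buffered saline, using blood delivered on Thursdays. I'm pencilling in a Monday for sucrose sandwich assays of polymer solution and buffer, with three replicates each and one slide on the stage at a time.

Before counting hours, I should ask whether these are the right samples. They represent only part of what we freeze. If the remainder alters how the additive behaves, I'll have measured a property that it has only in isolation.

Monday's slides would have no red cells on them. Hyaluronate, another negatively charged polysaccharide, can show no inhibition in buffer and still slow crystal growth with sheep red cells. Charge might be responsible, but that is conjecture, and my polymer and species are both different. Still, a flat result on Monday could send me away from the right explanation.

The booking must allow for inhibition that appears only with cells, so it should follow the blood delivery. I need buffer, polymer at its protective concentration, washed cells, and polymer plus cells, with both suspensions at a final 10% hematocrit. Each gets sucrose to 60% by weight, and 6 μL is frozen rapidly between slides and imaged every two minutes for 50 minutes at −8 °C. Four groups in triplicate make ten hours of imaging, plus handling. I'll reserve Thursday and Friday, and judge the mechanism by whether crystals grow more slowly with polymer plus cells than with cells alone.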